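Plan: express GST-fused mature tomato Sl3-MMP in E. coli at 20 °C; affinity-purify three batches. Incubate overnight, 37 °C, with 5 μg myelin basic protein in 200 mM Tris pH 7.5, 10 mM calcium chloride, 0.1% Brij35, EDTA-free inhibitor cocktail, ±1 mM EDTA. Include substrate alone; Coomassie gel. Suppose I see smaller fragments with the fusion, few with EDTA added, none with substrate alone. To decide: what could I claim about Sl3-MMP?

My first question is whether something else in the preparation could do the cutting. GST is not a protease, so I can dismiss the tag. Carried-over E. coli proteases deserve more thought, because myelin basic protein is disordered and easily cleaved, and an overnight incubation gives traces time to act. Neither substrate alone nor three similar batches excludes them. However, the cocktail should suppress most serine and cysteine proteases, and the EDTA result points to a metal-dependent enzyme. A contaminant would have to survive affinity washing, escape the cocktail, respond to EDTA and account for most of the cleavage of micrograms of substrate. That is possible, but with a reasonably clean preparation it is less likely than activity from the abundant metalloproteinase domain I deliberately purified.

I also wonder whether 1 mM EDTA can work in 10 mM calcium. Nearly all of it will be calcium-bound, but EDTA binds zinc roughly a million times more tightly, so it can still take up zinc by exchange. Slow exchange could explain the few remaining fragments. Since calcium stays in excess, the inhibition fits removal of catalytic zinc better than loss of calcium.

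Could the fragments come from the fusion itself? MMPs can cleave themselves, so I would look for loss of the intact substrate band alongside fragments below roughly 18 kDa. A fusion-only lane would settle any ambiguity.

I could reasonably claim that recombinant mature Sl3-MMP has EDTA-sensitive proteolytic activity against myelin basic protein in vitro, as expected of a matrix metalloproteinase. An identically purified catalytic glutamate mutant would make the attribution firm, and I expect it would be inactive. I could not yet claim anything about its natural substrates, its activation or its role in tomato.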